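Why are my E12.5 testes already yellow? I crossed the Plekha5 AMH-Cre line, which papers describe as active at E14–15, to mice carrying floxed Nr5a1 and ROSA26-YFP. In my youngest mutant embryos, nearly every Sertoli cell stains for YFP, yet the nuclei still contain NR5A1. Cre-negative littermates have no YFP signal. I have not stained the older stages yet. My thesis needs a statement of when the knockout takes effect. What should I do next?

That pattern fits this driver. It can label essentially all Sertoli cells by E12.5, with NR5A1 disappearing about a day later as existing RNA and protein decay. The E14–15 figure means only that recombination has happened by then, so collecting around it cannot reveal onset.

Add E11.5 embryos, sexed by PCR, and stain E13.5 and E14.5. Include Cre-positive reporter controls with wild-type Nr5a1. Identify Sertoli cells by GATA4 or WT1 plus cord position, because AMH and SOX9 fade after NR5A1 loss. Exclude the PAX8-positive rete testis, and use Leydig cells as your NR5A1 staining control.

For each embryo, score the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without NR5A1. Confirm excision by PCR on sorted fetal YFP-positive cells, since they may die before birth. Report each transition as an interval. For now, write "reporter recombination occurred by E12.5."

Evidence for this timing is limited and labs disagree, so check the lag yourself. E11.5 is not a proven negative either. If it is labeled, go earlier.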